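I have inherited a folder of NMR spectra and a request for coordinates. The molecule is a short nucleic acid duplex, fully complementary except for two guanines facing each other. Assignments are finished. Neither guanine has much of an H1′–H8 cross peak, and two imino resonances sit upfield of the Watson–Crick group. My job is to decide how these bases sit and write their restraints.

My first impulse is to call both anti, since syn should give about ten times the NOE. But that assumes the bases stay put. Opposed guanines often trade syn and anti roles, broadening the very peak I would rely on. I won't turn those intensities into distances.

Counting iminos won't count bonds either. A carbonyl-bonded imino resonates upfield, and an exposed one can survive there in cold, acidic solution.

So I'll begin with an exchanging Hoogsteen pair: anti imino to syn O6, anti amino to syn N7, and the syn imino facing water.

The deciding experiment needs a new strand with N1-methylguanosine at one mismatch position, which should hold that residue syn. In an aromatic carbon–proton correlation spectrum, I'll look for its C8 about 4 ppm downfield of helical anti guanines. Its H1′–H8 NOE should also approach cytosine H5–H6.

The methyl could create the geometry, so I need the syn imino to vanish while the others barely move. If that holds, I'll calculate the two orientations separately. Otherwise, the analogue may not represent my duplex.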